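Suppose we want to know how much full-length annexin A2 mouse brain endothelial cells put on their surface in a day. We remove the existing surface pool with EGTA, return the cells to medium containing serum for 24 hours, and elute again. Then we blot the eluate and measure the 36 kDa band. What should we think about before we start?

Think about clipping. On the human endothelial line HUV-EC-C, two protease activities leave fragments of almost equal size. One yields to chymostatin, and the other, presumably plasmin, to α2-antiplasmin. Block just one and cleaved protein remains, so you might acquit a guilty enzyme. After stripping, 24 hours in 2% serum with 30 µM chymostatin plus 0.66 µM α2-antiplasmin keeps that line's surface protein nearly all at 36 kDa, though release and one medium fragment increase. Mouse cells may differ. So blot your eluate beside lysate and, if it shows a shorter band, compare neither inhibitor, each and both before choosing.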